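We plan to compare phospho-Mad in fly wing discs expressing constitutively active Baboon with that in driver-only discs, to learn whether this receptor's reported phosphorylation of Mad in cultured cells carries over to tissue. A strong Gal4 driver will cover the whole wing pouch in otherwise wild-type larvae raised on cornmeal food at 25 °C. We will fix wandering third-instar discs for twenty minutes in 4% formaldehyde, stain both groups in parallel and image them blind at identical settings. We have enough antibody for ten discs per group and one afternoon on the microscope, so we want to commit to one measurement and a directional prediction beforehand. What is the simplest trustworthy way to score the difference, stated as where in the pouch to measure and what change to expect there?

The tempting prediction is extra phospho-Mad in the lateral pouch, where endogenous signal is low. That requires Baboon to use Mad efficiently in this tissue, however, and these discs retain its preferred substrate, Smad2. Competition from Smad2 could leave little lateral gain to measure.

Strong expression might overcome that competition, but it also creates an opposing effect. Baboon shares the type II receptor Punt with Thickveins, which generates most of the normal phospho-Mad pattern. Abundant activated Baboon could tie up Punt, while sustained Smad2 signalling could alter the Dpp response. Nothing in the design excludes either, so a receptor capable of phosphorylating Mad could lower total phospho-Mad. A lateral measurement would largely miss that loss, whereas the central stripes have plenty of signal to lose.

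A centre-to-edge ratio would confuse central loss with lateral gain, and the driver leaves no unaffected pouch tissue for normalisation. Parallel staining and blind imaging at identical settings make direct intensity comparison reasonable, and the shared fixation should not favour either group. Baboon may enlarge the pouch, so the measurement should be a mean over a proportionally sized region.

The best single score is therefore background-subtracted mean phospho-Mad intensity in the central third of the pouch along the anteroposterior axis, spanning both normal stripes, with one value per disc and ten compared against ten. The region should be placed using the tissue folds, since the stripes themselves may fade.

The prediction is a decrease relative to driver-only discs. Confidence is moderate, roughly two chances in three, because the competition is inferred. A decrease would show that Baboon's net effect in the pouch is suppressive, while leaving open whether it also phosphorylates some Mad directly.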